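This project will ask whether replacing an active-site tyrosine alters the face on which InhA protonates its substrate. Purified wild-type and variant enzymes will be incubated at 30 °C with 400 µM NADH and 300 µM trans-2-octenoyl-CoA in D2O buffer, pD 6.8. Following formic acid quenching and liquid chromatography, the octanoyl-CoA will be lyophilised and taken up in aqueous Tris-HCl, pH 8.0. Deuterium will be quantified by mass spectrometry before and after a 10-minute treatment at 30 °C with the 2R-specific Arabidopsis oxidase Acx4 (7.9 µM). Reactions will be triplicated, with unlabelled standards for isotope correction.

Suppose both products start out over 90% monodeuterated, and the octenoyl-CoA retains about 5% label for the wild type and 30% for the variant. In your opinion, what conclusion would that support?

I start from what Acx4 does: it removes the 2R hydrogen, so deuterium placed there is lost, while 2S deuterium stays in the octenoyl-CoA. Both products begin over 90% monodeuterated, so unequal incorporation can't explain the gap.

Could an isotope effect inflate retention? With partial oxidation, molecules carrying 2R deuterium would react more slowly, enriching the early product in 2S label. But 7.9 µM oxidase for ten minutes needs at most a few dozen turnovers per enzyme, so I expect near-complete conversion, which the remaining octanoyl-CoA signal can confirm.

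I also wonder about scrambling during work-up. Thioester α-hydrogens exchange very slowly in cold acid or briefly at pH 8, and the wild type's clean result under identical handling argues against anything approaching a 25-point shift.

I would conclude that wild-type InhA protonates almost exclusively to give the 2R label, roughly 95:5, while the variant gives roughly 70:30. Replacing the tyrosine therefore loosens stereochemical control without reversing the preferred face. That supports a role for the residue in directing protonation, perhaps because some intermediate is now protonated by solvent from either side, though it doesn't by itself establish the tyrosine as the proton donor.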